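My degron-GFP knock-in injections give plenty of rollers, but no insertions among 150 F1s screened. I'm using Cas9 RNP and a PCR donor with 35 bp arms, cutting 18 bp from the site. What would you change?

I'd change the guide first, ideally to one cutting within 10 bp, since insertion drops with distance and rollers don't prove that it cuts. Sequence the target in a dozen rollers. If none shows mixed traces, replace the guide regardless.

If you must keep this cut, silently recode the intervening 18 bp, start that homology arm beyond the cut, and destroy the PAM or seed. Otherwise, repair can skip the tag or be recut.

Use purified donor at about 25 ng/µl, melted at 95°C and cooled just before adding it to preassembled RNP. Screen by PCR from the two or three plates richest in rollers, including nonrolling siblings, which often carry the insertions.

If that fails, try 120 bp arms, then a plasmid donor with SEC selection.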